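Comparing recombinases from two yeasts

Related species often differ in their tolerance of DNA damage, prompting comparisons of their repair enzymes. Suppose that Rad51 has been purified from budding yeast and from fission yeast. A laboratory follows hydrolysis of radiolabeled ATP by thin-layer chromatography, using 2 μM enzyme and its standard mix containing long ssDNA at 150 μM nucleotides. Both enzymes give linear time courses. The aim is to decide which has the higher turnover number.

A fair ranking requires each enzyme's own response to DNA. One generous dose is sufficient only if activity levels off, and human RAD51 shows that it need not. Its ATPase passes through a maximum, and surplus DNA can erase a gap of almost twofold between wild type and a slower variant. Evidence for this masking is narrow, and it cannot be assumed for yeast enzymes. However, the standard mix supplies 75 nucleotides per protomer, about 25 times what the protein can cover.

Begin at stoichiometry, where nucleotide concentration equals three times protein concentration, or 6 μM here. Bracket it with 0, 2, 4, 6, 8, 12, 20 and 60 μM nucleotides, at fixed enzyme and 1 mM ATP. The curves will reveal either peaks or plateaus.

Compare maximal heights for turnover. A maximum requiring more DNA suggests weaker binding or assembly, subject to a concentration check and a separate binding assay. If the optima coincide, vary ATP there to obtain kcat and Km. Otherwise, present both complete curves.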